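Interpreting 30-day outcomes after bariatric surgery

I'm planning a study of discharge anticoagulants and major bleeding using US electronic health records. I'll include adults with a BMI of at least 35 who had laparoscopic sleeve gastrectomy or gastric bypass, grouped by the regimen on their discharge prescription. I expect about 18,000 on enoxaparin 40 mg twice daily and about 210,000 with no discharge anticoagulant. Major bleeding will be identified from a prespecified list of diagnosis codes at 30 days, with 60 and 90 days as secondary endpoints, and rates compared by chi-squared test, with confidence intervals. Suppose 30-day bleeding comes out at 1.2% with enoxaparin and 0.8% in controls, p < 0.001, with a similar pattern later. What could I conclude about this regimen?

A chi-squared test asks whether two rates differ by more than chance would explain. It takes no account of how patients entered each group, and large numbers do nothing to remove that bias. Here, clinicians chose enoxaparin for a small minority, probably favouring patients with previous thrombosis, very high BMI, greater comorbidity or a complicated operation. Several of these features also predict bleeding.

Could that selection explain your result? You would have about 216 versus 1,680 bleeds, a risk ratio of 1.5 (95% confidence interval roughly 1.3 to 1.7). As an illustration, a risk profile that triples bleeding, present in 40% of treated patients and 10% of controls, would produce that entire ratio without any drug effect. Bias could also run the other way, because surgeons withhold anticoagulants from patients who have already bled. Similar results at 60 and 90 days would not help, since they involve the same patients and include the early events.

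You could conclude that patients prescribed this regimen had about four more coded bleeds per 1,000. Enoxaparin plausibly contributes, but you could not say how much of that excess it causes.

To estimate its effect, start follow-up at discharge, count only new bleeds, and use propensity weighting for procedure, BMI, age, renal function, prior thrombosis or bleeding, antiplatelet use, inpatient course and hospital. Report venous thromboembolism alongside bleeding, since the regimen's value depends on both.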